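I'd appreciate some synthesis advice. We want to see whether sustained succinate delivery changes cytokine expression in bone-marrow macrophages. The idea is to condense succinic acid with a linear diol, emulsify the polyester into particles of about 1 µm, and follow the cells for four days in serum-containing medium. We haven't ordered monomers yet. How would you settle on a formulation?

Notice that your design administers a second compound in the same molar amount as the one you care about. A linker is easily regarded as a mere way of tuning release, but cells that ingest and degrade the polymer must cope with it. If your diol provokes macrophages, you will overestimate succinate's inflammatory action.

The related α-ketoglutarate polyesters show how much can turn on this. With 1,10-decanediol, they magnify cytokine responses in stimulated macrophages and impair osteoblast differentiation, probably partly from diol toxicity. With 1,8-octanediol, they leave those cytokines nearly unchanged and improve differentiation. That evidence covers only two diols, and for succinate it is just grounds for checking.

Let your cells' tolerance choose the diol, ahead of slow hydrolysis. Include octanediol among the candidates, and test each free diol for effects on viability up to about 2.5 mM. Then make size-matched particles from at least two, because a diol that seems harmless in the medium may still cause trouble when engulfed. Compare them with diol-only and PLGA controls, with and without lipopolysaccharide, and measure release. A true succinate effect should persist across diols at comparable delivery.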